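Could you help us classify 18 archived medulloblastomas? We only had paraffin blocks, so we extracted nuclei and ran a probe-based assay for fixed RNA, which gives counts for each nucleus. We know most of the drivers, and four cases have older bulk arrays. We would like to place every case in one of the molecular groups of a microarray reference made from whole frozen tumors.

Classify each case from its malignant nuclei alone. With probes, as with other chemistries, the nuclei you recover need not match each cell type's share of tissue RNA. Pooling them all lets cerebellar neurons, glia and immune cells pull a case away from its group.

Select malignant nuclei using markers and inferred copy number, without integrating by patient, and sum their raw counts per case. Process an all-nuclei sum separately as a comparison.

Quantile-normalize to the arrays' log distribution. Model the reference by batch and driver, ignoring ungenotyped or mostly normal samples. For each gene, average observed minus expected expression over your genotyped cases, and subtract that from all cases. Keep the reference's clustering genes, filling those without probes from the mean of about 15 nearest arrays by cosine distance. Center to the reference, project into its fixed embedding, and read the neighbors' labels.

Prefer the malignant-only call in a conflict. Experience varies between labs, however, so validate that choice for this tumor and assay using your four array pairs and group markers.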